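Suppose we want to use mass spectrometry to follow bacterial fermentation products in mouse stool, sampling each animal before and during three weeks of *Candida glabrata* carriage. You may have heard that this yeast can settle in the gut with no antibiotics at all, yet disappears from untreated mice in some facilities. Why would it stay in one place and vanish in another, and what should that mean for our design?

The reason is unknown. One gavage can leave about a thousand colony-forming units per gram in the cecum three weeks later, while in other labs mice clear the yeast within days to two weeks. Resident bacteria or diet might contribute, as might dose or detection limits. Because facilities and methods differ together, we cannot single one out.

We can still choose a design. Our spectrometer is reading bacterial products, so adding antibiotics along with the yeast would confound the before-and-after comparison. We need to learn whether our own mice can do without them.

Take a few cages on chow and plain water, gavage 10⁸ viable wild-type cells, and house saline controls separately. Culture weighed stool twice weekly and the cecum on day 21, using chromogenic Candida agar. Include undiluted homogenate, because success may amount to five colonies on a plate.

If the inoculum was alive and sensitive plates turn blank, accept that the mice cleared it. Book the spectrometer once most animals level off and stay positive through day 21, with negative controls.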